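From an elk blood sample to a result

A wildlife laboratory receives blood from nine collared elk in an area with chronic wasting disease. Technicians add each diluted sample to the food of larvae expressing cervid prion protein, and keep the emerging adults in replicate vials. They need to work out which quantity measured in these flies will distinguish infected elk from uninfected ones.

Head RT-QuIC is customary, but it assumes that affected flies contain detectable seeds. Infected brain supplies that signal, whereas infected blood accelerates climbing loss and death without it.

Therefore, model each vial's climbing slope as ageing plus general blood effects plus PrP-dependent toxicity. Subtracting matched controls removes the first two terms, leaving D = mean sample slope − mean uninfected-blood slope.

Call an elk presumptively positive when D is significantly negative in PrP flies but shows no such shift in driver-matched non-PrP flies, regardless of seeding. Earlier deaths add support. This rule remains unvalidated, so confirm in elk material.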